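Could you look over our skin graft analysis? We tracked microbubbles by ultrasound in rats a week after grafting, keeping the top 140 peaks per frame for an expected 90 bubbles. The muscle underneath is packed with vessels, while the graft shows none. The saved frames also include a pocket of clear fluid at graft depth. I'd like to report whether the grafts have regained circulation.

Calling these grafts unperfused could mistake discarded signal for absent circulation. Muscle bubbles, clutter and noise may occupy all 140 slots, although you expect only 90 bubbles.

First, reprocess with that restriction alone removed. Coherent graft vessels exceeding the fluid pocket's background would mean the software erased them.

That image also admits false detections, so don't quantify it. Instead, register frames, filter out tissue, and subtract the pocket's intensity standard deviation, if representative, before localizing without the restriction and tracking. Measure graft density once the pocket is nearly empty.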